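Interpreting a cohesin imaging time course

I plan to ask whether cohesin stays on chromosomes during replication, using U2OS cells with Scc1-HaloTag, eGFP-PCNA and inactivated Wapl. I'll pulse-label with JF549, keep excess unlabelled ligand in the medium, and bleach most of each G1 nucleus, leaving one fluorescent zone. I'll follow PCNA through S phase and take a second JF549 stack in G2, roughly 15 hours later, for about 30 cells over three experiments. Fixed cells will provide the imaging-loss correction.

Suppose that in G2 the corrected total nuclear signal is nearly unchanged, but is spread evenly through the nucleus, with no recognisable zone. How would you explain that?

JF549 binds HaloTag covalently, and the excess unlabelled ligand blocks labelling of newly made Scc1. After bleaching, you are therefore following the molecules that occupied one zone in G1. Without Wapl, cohesin's main interphase release pathway is off, so those molecules should stay with their chromatin unless something else removes them.

Could the chromatin itself have carried the signal everywhere in 15 hours? That would require chromosomes to mix across the whole nucleus. Interphase chromosomes keep their territories, with loci typically wandering roughly a micrometre or two in a nucleus some 15 to 20 micrometres across. Nuclear growth, rotation and local movement could shift or blur a sizeable zone, but would not make it uniform. Extensive reshuffling normally needs mitosis, and your PCNA tracking establishes that these cells have not divided.

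The best explanation is that the labelled cohesin left its original chromatin between G1 and G2 and redistributed. The nearly unchanged corrected total means that the old Scc1 was largely preserved, so degradation and replacement do not explain the lost zone. It may have reloaded elsewhere or remained soluble, which a second bleach in G2 would distinguish.

Most of the labelled cohesin thus did not stay continuously bound through the interval containing S phase. This fits displacement during replication, although assigning the release to replication itself would require the zone to persist in cells held in G1 for the same time.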